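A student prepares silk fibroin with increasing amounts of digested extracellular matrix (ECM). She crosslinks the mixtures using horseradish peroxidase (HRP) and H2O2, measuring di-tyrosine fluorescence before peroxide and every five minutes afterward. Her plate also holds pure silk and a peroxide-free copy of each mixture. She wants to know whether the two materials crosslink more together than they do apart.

**1. What could her baselines and controls overlook?**

Together, HRP and peroxide can reduce ECM's background for approximately ten minutes, with larger losses at higher peroxide doses. Neither reference undergoes that reaction. Ordinary subtraction then understates the gain, while silk's strong signal can conceal the decline.

**2. What should she add, and how should she analyze it?**

She needs ECM-only wells at each concentration with identical doses of both reagents, plus HRP-free wells for drift. She should locate the mean trace's minimum, tmin, for every batch and concentration, because the ten-minute guide rests on one ECM source. From tmin onward, she calculates E(t) = F(t) − F(tmin), reporting D = F(0) − F(tmin) separately. Silk, S(t), and blends, B(t), are still zeroed at F(0).

**3. Would B(t) exceeding S(t) + E(t) prove that silk bonds to ECM?**

No. That is the right comparison, but silk might simply reduce the background loss, and fluorescence cannot separate these explanations. Any conclusion that changes when D is added to the blend's plateau should be considered unresolved.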